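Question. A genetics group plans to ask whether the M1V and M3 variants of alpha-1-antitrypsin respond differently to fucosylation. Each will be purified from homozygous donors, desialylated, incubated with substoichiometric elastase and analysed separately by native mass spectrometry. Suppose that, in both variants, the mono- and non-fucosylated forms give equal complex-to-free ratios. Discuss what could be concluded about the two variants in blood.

Model answer. The design judges a component after its natural surroundings have been changed. Where surroundings help to produce an interaction, the component can be demonstrably present and still appear inert. In plate binding assays, for instance, a properly coated sugar may be recognised on one carrier molecule and missed on another, possibly through poorer accessibility.

Here the component is core fucose, and its context includes the terminal sialic acids. Their removal could erase an effect in either variant, making unlike proteins look alike. The result therefore applies only to the desialylated forms.

Which variant is affected cannot be deduced, but it is known. Sialylated M1V forms elastase complexes more readily with one fucose, whereas M3 does not. Neuraminidase leaves M1V's fucose attached but abolishes the benefit, which is thought to act through the sialylated tips. The group would miss a real difference.

Digestion must be tested as a perturbation in each variant. The group should assay untreated and completely desialylated aliquots at one elastase dose, in at least three independent experiments, and divide the monofucosylated ratio by the matching non-fucosylated ratio. Only untreated M1V should give a value above one.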